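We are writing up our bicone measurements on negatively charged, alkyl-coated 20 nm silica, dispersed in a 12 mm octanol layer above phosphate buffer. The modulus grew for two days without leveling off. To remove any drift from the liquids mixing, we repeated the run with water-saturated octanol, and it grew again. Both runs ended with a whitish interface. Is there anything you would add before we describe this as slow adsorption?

What catches my eye is that your repeat put the particles in wet octanol from the first minute. Dissolved water can destabilize them, so both runs may have measured aggregates landing on a repulsive interface. Saturation could even aggravate this, although that is inferred from settling behavior and needs checking with your silica.

Add four standing dispersions: dry, partly wet, saturated, and dry over buffer. Reproduce your cell's material and 12 mm depth, and monitor cloudiness and supernatant concentration for two days. The deposit amounts to about ΔcH/(0.6ρd) monolayers, for lost mass concentration Δc, depth H, particle density ρ and diameter d. Should water accelerate the loss, retain only the dry run's data from before appreciable deposition.

Then seek independent evidence of adsorption. Measure pendant drop tension at several pH values against particle-free oil, preferably with positive silica as a control. A reduction supports your claim if impurities are excluded. No change leaves sparse attachment possible, but with your haze and missing plateau, the paper should report probable sedimentation without evidence of spontaneous adsorption.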